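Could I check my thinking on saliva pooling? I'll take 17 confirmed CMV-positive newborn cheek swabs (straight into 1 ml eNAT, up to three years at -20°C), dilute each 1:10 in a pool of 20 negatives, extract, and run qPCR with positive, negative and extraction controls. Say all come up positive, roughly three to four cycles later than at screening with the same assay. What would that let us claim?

eNAT lyses the sample and inactivates nucleases, so the CMV DNA is well protected, and qPCR roughly doubles its target each cycle. A tenfold dilution should therefore cost about 3.3 cycles. Could three years in the freezer muddy that comparison? Substantial degradation would add to the delay, as would inhibition from the pooled saliva, with each halving of signal costing about another cycle. Your three to four cycles leave little room for either, and any loss would have made detection harder, so storage can't be flattering the result.

You could claim that the assay detected all 17 confirmed positives after tenfold dilution in pooled negative saliva, with about the shift expected from dilution alone. Since the 20 negatives supply the background and the positive makes up a tenth of the volume, this models one infected baby in a pool of ten. It supports pooling at that dilution across the viral loads you tested. I'd report the original and pooled Ct values alongside the 17 of 17, whose 95% interval is roughly 80–100%.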